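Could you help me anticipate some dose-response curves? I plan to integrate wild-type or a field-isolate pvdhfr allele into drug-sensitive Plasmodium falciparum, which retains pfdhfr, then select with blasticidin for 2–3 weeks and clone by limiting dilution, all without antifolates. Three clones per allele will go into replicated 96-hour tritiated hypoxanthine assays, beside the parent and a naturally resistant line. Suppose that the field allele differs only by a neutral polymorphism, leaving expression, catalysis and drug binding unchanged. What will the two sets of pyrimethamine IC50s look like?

I'll start with what pyrimethamine meets in each clone: the parasite's own sensitive DHFR, plus an introduced vivax enzyme. Wild-type PvDHFR is also sensitive, and the field version is stipulated to have the same expression, catalysis and binding. Any separation would therefore have to come from something else that differs between the two sets.

Could selection have changed the native pfdhfr? A resistance mutation or amplification would shift the IC50, and it wouldn't cancel if it occurred in only one set. But blasticidin inhibits translation, and altered DHFR offers no protection against it. With no antifolate present, nothing enriches these rare variants. One would have to dominate a transfected population by chance, or turn up in most of its clones, which is very unlikely over a few weeks and a round of cloning.

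Blasticidin can favour parasites with reduced uptake through the infected red cell's nutrient channels, so I consider that too. However, pyrimethamine crosses membranes readily, both sets undergo the same selection, and hypoxanthine incorporation is normalised to each clone's drug-free wells. I would expect little effect on the comparison.

The parent is a less exact comparator, since it lacks the additional DHFR. More target enzyme could raise the IC50 modestly in all the transgenic clones. That contribution does cancel between equally expressed alleles, although integration differences may add some scatter among individual clones. The wild-type pvdhfr clones are therefore the right baseline.

I expect overlapping dose-response curves and essentially the same pyrimethamine IC50s for the two alleles, with a ratio near one. Both sets should be sensitive, roughly in the nanomolar to tens of nanomolar range depending on the medium's folate content. They should sit at or somewhat above the parent, and far below the naturally resistant line.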